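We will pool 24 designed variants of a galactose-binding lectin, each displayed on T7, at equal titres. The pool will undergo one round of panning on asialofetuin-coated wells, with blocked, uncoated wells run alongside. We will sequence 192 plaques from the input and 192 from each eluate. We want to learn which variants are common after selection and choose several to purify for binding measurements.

The analysis will use the single round and ordinary plaque counts as proposed.

Extended panning is needed when a wanted clone begins far below what picking can detect. A fucose-binding T7 clone at one in 10⁸, for example, needs six or more rounds on mucin to reach about 10%. Here, every variant starts at about one in 24, so each is within view before any selection. We should see each about eight times among 192 input plaques. The chance of missing a given variant is (23/24)¹⁹², or roughly 0.03%. This holds however slowly these lectins enrich.

First, we will pick plaques without regard to their appearance, sequence the inserts and assign each to a designed variant. Unreadable and insertless plaques will be reported separately.

Second, we will tabulate the input counts to confirm that the variants are present in broadly similar amounts, allowing for sampling scatter.

Third, we will calculate each variant's share of each eluate by dividing its count by the number of assigned plaques. Dividing that share by its input share will give its relative enrichment.

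Fourth, we will compare the coated and uncoated wells. A variant that is equally favoured in both gives no clear evidence of a preference for the glycoprotein.

Fifth, we will report raw counts beside all ratios. The counts are small, so we will not rank variants on slight differences or call one a nonbinder merely because it is absent from an eluate sample.

Sixth, we will purify the variants most clearly favoured on coated wells and measure their binding directly, because enrichment of a phage does not guarantee that its protein binds.

No clone has to be raised from extreme rarity, so neither a long selection nor a highly diluted control is needed. We will pan once, count the plaques and select variants for purification.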